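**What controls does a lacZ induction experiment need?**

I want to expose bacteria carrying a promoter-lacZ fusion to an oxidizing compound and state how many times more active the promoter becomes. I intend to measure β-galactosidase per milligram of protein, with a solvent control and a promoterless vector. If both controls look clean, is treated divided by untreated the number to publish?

**Best answer**

Not yet, because neither control tests whether the enzyme keeps up with its mRNA. With the *ahpC* promoter in *Mycobacterium smegmatis*, cumene hydroperoxide raises activity by less than it raises mRNA. With a derepressed, already highly active version, activity even dips slightly as mRNA edges up. How widely this applies is unsettled, so test your own combination.

Begin cheaply by incubating extract from untreated reporter cells with compound or solvent for your exposure time, alongside compound-only blanks. A loss of activity means switching to mRNA, or lowering the dose and retesting.

Surviving that test says nothing about making new enzyme. Next, measure activity and lacZ mRNA from the same treated and control flasks, using three or more independent cultures. Run quantitative RT-PCR with a steady reference transcript and controls lacking reverse transcriptase. Subtract the reference threshold cycle from the lacZ one to get ΔCt. Given near-perfect amplification, induction is 2^(ΔCt control − ΔCt treated).

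Publish the background-subtracted enzyme ratio if it matches, with replicates tight enough to show a discrepancy you would care about. Failing that, publish the mRNA ratio.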